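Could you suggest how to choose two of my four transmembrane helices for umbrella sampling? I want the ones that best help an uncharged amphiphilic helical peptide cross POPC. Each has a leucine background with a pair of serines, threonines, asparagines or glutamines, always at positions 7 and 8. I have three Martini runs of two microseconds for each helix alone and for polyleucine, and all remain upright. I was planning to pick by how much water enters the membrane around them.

Go ahead with water. It misleads when polar residues sit at different depths, because those near the midplane ease crossing by depleting lipid tails while staying dry. That calls for counting central tail beads too. Your substitutions all occupy positions 7 and 8, so depth is fixed.

Average the water beads within 2.5 nm of each helix laterally and 2.0 nm of the membrane center vertically. Subtract the polyleucine value and take the top two, allowing for replica error. Results vary between labs, so let your umbrella sampling check the order.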